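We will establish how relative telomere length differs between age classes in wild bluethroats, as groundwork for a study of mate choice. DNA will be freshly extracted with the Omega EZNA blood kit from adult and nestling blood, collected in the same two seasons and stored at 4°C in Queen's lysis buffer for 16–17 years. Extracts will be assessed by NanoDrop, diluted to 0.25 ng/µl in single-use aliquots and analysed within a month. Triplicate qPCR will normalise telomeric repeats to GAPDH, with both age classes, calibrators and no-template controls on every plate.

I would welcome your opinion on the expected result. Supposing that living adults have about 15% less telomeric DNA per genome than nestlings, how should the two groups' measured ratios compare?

The assay compares telomeric signal with GAPDH signal from the same extract, so the ratio tracks telomeric DNA per genome and is largely independent of how much DNA enters the well. Bird red cells are nucleated and supply ample template. Having both age classes and the calibrators on every plate prevents differences between runs from appearing as an age effect.

The feature that gives me pause is the 16–17 years of storage, since DNA damage can affect the telomere and reference reactions unequally. To distort this comparison, however, storage would have to alter adult and nestling DNA differently, or degrade both so badly that they no longer amplified reliably. Queen's lysis buffer contains detergent and EDTA, which suppress nucleases, and refrigerated blood in it generally yields DNA long enough for these short amplicons. Both groups also share the same collection seasons, buffer and temperature, and will be freshly extracted with one kit. Any proportional shift from storage should therefore apply to both and cancel when one is expressed relative to the other. The dilute extracts, which are the more vulnerable material, will be used within a month and without repeated thawing.

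A 15% reduction corresponds to roughly a quarter of a cycle at near-perfect efficiency. That is small for a single sample, and birds of the same age vary naturally, so individual values will overlap. With triplicates and several dozen birds per class, the difference should usually be visible in the group means.

The adults' mean measured ratio should be about 15% below the nestlings'. If nestlings average 1.0, expect adults to average about 0.85.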